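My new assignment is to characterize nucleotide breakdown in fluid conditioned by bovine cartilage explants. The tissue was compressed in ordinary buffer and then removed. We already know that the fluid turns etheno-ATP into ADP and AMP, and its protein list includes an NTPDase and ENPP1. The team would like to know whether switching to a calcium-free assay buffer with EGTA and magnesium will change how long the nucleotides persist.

My first guess would be a mild general slowdown, since NTPDases can use magnesium. But that reasoning fails for the enzymes shed by bladder lamina propria, where this switch makes ATP vanish sooner and leaves ADP undegraded. Support is narrow and findings elsewhere conflict, so cartilage needs its own test.

The essential thing is to challenge each step with its own substrate. I'll wash equal portions on 10 kDa filters into either 1.8 mM calcium with 1.2 mM magnesium or the same magnesium with 5 mM EGTA. Each gets split between 2 µM etheno-ATP and 2 µM etheno-ADP at 37°C. I'll sample closely for ten minutes, continue to an hour, and quench in cold pH 4 buffer. For each HPLC species, I'll plot 100 × amount / total etheno-purines.

If ADP rises, the ATP curve will tell me whether it is being made faster, and the ADP-only tube whether it is being removed more slowly. Should AMP appear only from ATP, I'll try an ENPP inhibitor. I'll also restore calcium before crediting it with any effect, since EGTA captures trace metals too.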